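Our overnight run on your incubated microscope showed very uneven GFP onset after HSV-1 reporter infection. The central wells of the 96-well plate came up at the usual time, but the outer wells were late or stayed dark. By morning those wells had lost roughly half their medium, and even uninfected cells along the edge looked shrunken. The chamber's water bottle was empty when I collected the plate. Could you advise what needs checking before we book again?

This is almost certainly evaporation after the humidifier ran dry, concentrating the medium and stressing the outer cells.

Check whether the bottle started full and lasts overnight. If it empties early, look for excessive gas flow or leaks, then check the tubing and chamber seal. Also verify 37°C at the centre and edge, since overheating speeds drying.

Before rebooking, run a medium-only plate overnight and compare edge and centre volumes, aiming for under about 5% loss. If it still dries, use an optically clear, gas-permeable seal.

For the repeat, fill the bottle with prewarmed sterile water, use the inner 60 wells with 150 to 200 µl each, and fill the perimeter with PBS. Exclude this run's outer wells and treat the central timings as provisional.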